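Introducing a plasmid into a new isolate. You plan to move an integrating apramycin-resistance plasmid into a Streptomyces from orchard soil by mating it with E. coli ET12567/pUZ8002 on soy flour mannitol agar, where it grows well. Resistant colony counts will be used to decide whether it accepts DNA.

Counts reflect the agar and donor as well as the recipient. Streptomyces sp. MC1 grows on soy flour mannitol, yet matings with plasmid pSC001 yield nothing there. Casein starch agar works, and on it donor S17-1 typically outyields ET12567/pUZ8002 by 10 to 30 times.

1. Test both donors on both agars, because your isolate's preferences could differ.
2. Include plasmid-free donors to expose background resistance.
3. Confirm both plasmid–chromosome junctions by PCR, since resistance alone doesn't prove integration.
4. Keep your planned pairing if it supplies enough confirmed clones. Otherwise, adopt the best.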